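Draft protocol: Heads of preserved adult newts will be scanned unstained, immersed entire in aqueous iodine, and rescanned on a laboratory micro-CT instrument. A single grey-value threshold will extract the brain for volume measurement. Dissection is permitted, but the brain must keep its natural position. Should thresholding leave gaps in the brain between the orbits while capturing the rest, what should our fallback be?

Comments: A single threshold assumes that identical tissue has identical brightness wherever it lies. That assumption is vulnerable when the target has neighbours that accumulate stain. These absorb the least penetrating X-rays so thoroughly that the scanner underestimates attenuation along the paths through them, and material lying on those paths is dimmed.

The candidates here are the lenses. In fish they bind enough iodine to harden the beam, and newt lenses may do likewise, though that needs checking. Sound forebrain would then drop below threshold and its volume would be underestimated. Lowering the threshold could admit unwanted tissue elsewhere, and a clean unstained scan would prove nothing, because the opacity arrives with the iodine. I suggest this fallback:

1. Inspect the stained slices for brilliant lenses, with bands that line up with the gaps.
2. On a fresh, moist head, after its baseline scan, incise each eye at the border of the cornea. Cut the attachments and extract both lenses without pulling.
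3. Preserve the eye cups and closed braincase, so that the brain stays in position.
4. Stain in stirred 1% iodine and 2% potassium iodide, changing it and scanning daily to establish the time newts need.
5. Threshold again. If the bands and gaps disappear, remove both lenses from all remaining heads before staining.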